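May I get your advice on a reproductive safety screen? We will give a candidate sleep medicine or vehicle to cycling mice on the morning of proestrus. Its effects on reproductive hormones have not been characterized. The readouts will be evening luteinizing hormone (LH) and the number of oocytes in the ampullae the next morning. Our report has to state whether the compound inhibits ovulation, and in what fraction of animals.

Before counting an empty ampulla as inhibition, look through the rest of that oviduct. In mice stressed on proestrus, flat LH with empty ampullae usually means no oocytes, yet occasionally there are some further down. This is known only from a few stressed animals of one strain. It is not established for your compound, but a treatment that might shift ovulation deserves the same check.

Harvest both oviducts, with ovary and a stub of uterus, about 16 to 17 hours after the expected LH peak. Make sure unstressed controls show swollen ampullae with cumulus-enclosed oocytes. Puncture swollen ampullae in buffered saline, and use fine needles to lay open every oviduct whose ampulla is unswollen or empty. Record counts, locations and damage, and analyze LH as a separate endpoint.

Oocytes lower down would demonstrate ovulation without showing whether it came early or transport was faster. Give those animals their own row, with timing unconfirmed. Base your fraction on mice with both oviducts entirely empty, and title it "no ovulation detected by collection."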